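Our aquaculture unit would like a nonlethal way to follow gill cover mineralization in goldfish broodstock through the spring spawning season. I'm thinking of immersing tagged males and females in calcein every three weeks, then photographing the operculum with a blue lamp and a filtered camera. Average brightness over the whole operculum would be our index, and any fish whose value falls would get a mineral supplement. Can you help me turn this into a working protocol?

Begin by checking the skin, because male goldfish develop breeding tubercles on their gill covers in spawning season. Keratinized tubercle caps can take up calcein from a bath, and in fish where they do, the staining can come and go. It is not established whether goldfish caps behave this way, but if they do, you could supplement a fish whose bone has not changed. Comparing it with its own starting value would not prevent that.

Stain a few fish of each sex in breeding condition, and photograph the operculum straight on and at a grazing angle with your intended settings. If no surface spots glow, repeat the bath two weeks later, and use the whole outline if there are still none.

If spots glow, calculate the index with and without them. Should that matter, first try excluding them by position. Map tubercles under white light and fluorescence at each visit, and omit every site ever occupied, plus its halo, from both bone and background regions. Base your feeding decisions on one anatomical patch that stays clear in both sexes.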